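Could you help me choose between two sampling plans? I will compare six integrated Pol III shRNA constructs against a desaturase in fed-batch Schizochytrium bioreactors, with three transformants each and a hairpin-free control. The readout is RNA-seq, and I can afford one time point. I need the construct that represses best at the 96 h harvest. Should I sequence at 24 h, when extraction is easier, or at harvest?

Spend the sequencing on harvest samples. Hairpin knockdown in Schizochytrium can wane during a run despite stable integration, so the leader at 24 h may not lead at 96 h. Sequencing depth cannot recover that information, and the loss is too poorly known to correct by formula.

Collect all transformants and the control at 96 h. Divide each transformant's normalized desaturase count by the control's, then average within constructs. Freeze 24 h pellets for an inexpensive RT-qPCR check of whether silencing changed. Choose the construct with the lowest ratio at harvest.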